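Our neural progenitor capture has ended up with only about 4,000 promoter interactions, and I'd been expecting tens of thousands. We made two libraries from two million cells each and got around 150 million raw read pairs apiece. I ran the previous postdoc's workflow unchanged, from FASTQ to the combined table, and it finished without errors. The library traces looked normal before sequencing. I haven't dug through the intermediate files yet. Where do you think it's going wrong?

My first suspect is the step that makes the combined table. If it keeps only interactions called on the same fragment in both libraries, two decent lists can easily shrink to 4,000, because sparse reads often shift a loop's call by several fragments. Count the calls for each library first. If each has tens of thousands, call them jointly as replicates, for example in CHiCAGO at a score of 5, and check for extra filters. If your workflow needs separate calls, match them within about 20 kb for the same bait, though that's too coarse to pinpoint enhancers. The gain varies between labs and callers, so check the distances between your libraries' nearest calls before settling on a tolerance.

If both lists are already small, follow the read counts through the HiCUP or equivalent reports, since normal traces say little about usable pairs. Very roughly, you want over half of the mapped pairs valid, over half of those on target, and tens of millions of unique captured pairs per library.

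The next suspect is an inherited setting. Confirm that the enzyme, genome build, digest and bait files match your experiment, because mismatches can discard good reads without errors. That only needs a rerun.

If the settings are right, heavy duplication points to low complexity, which is plausible from two million cells and needs new libraries with more input or a low-input protocol. Few valid pairs suggest poor digestion or ligation, while a low on-target rate calls for recapturing leftover library.

Sequence more only if duplication is low. Meanwhile, pooling both libraries and calling in 5 to 10 kb bins may rescue sparse four-cutter data.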